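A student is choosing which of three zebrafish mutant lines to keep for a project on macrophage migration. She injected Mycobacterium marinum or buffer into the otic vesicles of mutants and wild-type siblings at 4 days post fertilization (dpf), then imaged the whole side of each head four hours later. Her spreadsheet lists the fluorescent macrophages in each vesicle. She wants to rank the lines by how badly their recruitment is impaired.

**1. The usual ranking would use counts inside the vesicle. What is wrong with that here?**

At 4 dpf, macrophages enter the vesicle less readily than at 3 dpf and collect around it. Even wild types may have few inside, so she could discard a defective line because it looks normal.

**2. What should she rank instead?**

She should count inside the vesicle and in a surrounding band, record both, and add them. For each genotype, net recruitment is the mean infected sum minus the mean buffer sum. She can then rank each line by its shortfall against its siblings. An interior count alone would require new injections at 3 dpf.

**3. How wide should the band be?**

No width is validated, and the evidence for the undercount is qualitative. In pilot wild types, she should plot macrophage density against distance from the wall and end the band where the infected and buffer curves meet. She should fix that width before comparing lines, then check that slightly narrower and wider bands preserve the ranking.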